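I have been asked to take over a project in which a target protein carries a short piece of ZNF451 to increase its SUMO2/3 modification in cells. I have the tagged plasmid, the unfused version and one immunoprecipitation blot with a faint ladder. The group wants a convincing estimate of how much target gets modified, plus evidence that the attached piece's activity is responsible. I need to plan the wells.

That ladder forms when the module takes SUMO from a supply shared with the rest of the cell. It needs one SUMO to transfer and another on the back of the E2. My reflex would be to strengthen the bands with MG132, but blocking the proteasome strands SUMO2/3 on other proteins. That is probably why the drug can weaken this modification, so I will leave it out.

My inactive construct needs both SUMO-interacting motifs mutated. With one intact, it could still work in cells.

I will express everything for 24 to 48 hours, including a noncleavable linear target-SUMO2 standard, lyse cold with 20 mM N-ethylmaleimide, and immunoprecipitate. For each sample, R is the SUMO2/3 signal over the tag signal. Dividing by the standard's R approximates the modified fraction, though multiple SUMOs per molecule inflate it. Real conjugates should vanish after four hours in 5 µM ML792.

The MG132 evidence is thin and varies between labs, and a target that really is degraded might benefit. I will run treated wells alongside and switch only if R consistently improves.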